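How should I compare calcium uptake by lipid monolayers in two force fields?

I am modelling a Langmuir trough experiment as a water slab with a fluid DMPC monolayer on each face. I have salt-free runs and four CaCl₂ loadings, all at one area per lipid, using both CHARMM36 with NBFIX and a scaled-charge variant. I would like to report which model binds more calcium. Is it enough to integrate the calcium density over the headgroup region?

Water and headgroups intermingle, so a fully hydrated calcium ion and one held by lipid oxygens can occupy the same depth. Your integral includes both. Because NBFIX weakens the direct contact, your models could give similar integrals while NBFIX binds far fewer ions. Make contacts your main measurement.

1. Select every phosphate and ester carbonyl oxygen. If you later add phosphatidylserine, include its carboxylate oxygens, and do not assume NBFIX will still bind less.
2. Find the first minimum of the calcium–oxygen radial distribution function in each model. It should be near 0.325 nm. Use it as the cutoff, and check that shifting it slightly barely changes the count.
3. For each frame, count the ions whose shortest periodic distance to a selected oxygen is below the cutoff. An ion bridging several lipids counts once.
4. Average over frames and divide by the number of lipids in both monolayers.
5. Calculate bulk concentration as 55.5 M times the calcium-to-water number ratio in the middle of the slab. Equal loadings leave different concentrations there when binding differs.
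6. Plot bound ions per lipid against that concentration, one point per run, adding a suitable experimental isotherm if you have one.

Make sure individual ions attach and leave repeatedly, since trapped ions also give a steady count.

For an independent check, calculate the headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, with θ measured between the bond and the surface normal. Their shift from your salt-free runs tracks bound charge, and NBFIX tends to respond too weakly on phosphatidylcholine. The evidence comes mainly from bilayers, so run a companion bilayer to compare these shifts with NMR at matching bulk concentration.

Keep your profiles as supporting information, and for questions about total accumulation, which includes the water-separated ions that contacts omit.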